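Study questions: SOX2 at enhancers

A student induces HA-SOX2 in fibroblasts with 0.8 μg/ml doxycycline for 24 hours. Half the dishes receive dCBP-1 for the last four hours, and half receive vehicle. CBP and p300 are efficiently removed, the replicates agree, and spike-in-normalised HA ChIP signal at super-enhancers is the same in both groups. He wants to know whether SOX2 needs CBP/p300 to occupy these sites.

**1. What would be wrong with immediately answering "no"?**

That answer treats equal signal as equal binding per molecule, although SOX2 abundance was never measured. Short CBP/p300 degradation can boost a doxycycline-driven transgene, and 25% more protein would offset roughly 20% weaker binding. Spike-ins correct technical variation and cannot reveal this. The boost is not established across cell lines, so he must test his own.

**2. What should he do next?**

He should quantify nuclear HA-SOX2 by immunoblot on the same schedule. If the arms differ, he should titrate doxycycline in degrader-treated cells until they match the controls. He then repeats ChIP at those doses, verifying abundance and depletion in that batch. Dividing the old signal by protein level is unsafe because binding need not be linear.

**3. How should he read the new data?**

He should examine sites initially rich and poor in CBP/p300 separately. A fall at rich sites supports dependence, which an inhibitor could corroborate. Persistent occupancy means that CBP/p300 is largely dispensable for keeping SOX2 bound during those four hours.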